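Dear student,

A biochemist would naturally assume that a protein which stays in water, when offered a detergent phase, has no lipid anchor. Yet anchored proteins can do this when they clump, probably because the greasy part ends up inside. Unfold them beforehand and nearly all enter the detergent. A test for one part of a molecule depends on the state in which it meets that molecule, which brings me to your project.

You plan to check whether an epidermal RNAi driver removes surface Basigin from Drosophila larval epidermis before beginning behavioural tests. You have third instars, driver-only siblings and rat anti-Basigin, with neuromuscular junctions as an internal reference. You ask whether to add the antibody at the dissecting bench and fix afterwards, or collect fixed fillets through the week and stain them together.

Your evidence will be a lack of binding, so consider what else happens to the target before you probe it. Any treatment that puts a site out of reach can imitate removal. Here the epitope corresponds to the anchor, and fixation may conceal it as clumping seems to conceal the lipid. Even a useless RNAi line would then give dark epidermis beside bright junctions, the very picture of a clean knockdown.

Whatever the mechanism, which remains unknown, fixing first produces that picture in normal larvae. The junctions cannot certify epidermal staining. Unlike the biochemist, you should probe your protein in its native state, so take your first option.

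Label live fillets for 15 minutes at room temperature, starting at 1:100 in detergent-free saline. Rinse three times, then fix immediately in 4% paraformaldehyde for 18 minutes. Use Tween-20 instead of Triton X-100 for the remaining steps. Believe the knockdown only if the siblings show epidermal borders at the same imaging settings.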